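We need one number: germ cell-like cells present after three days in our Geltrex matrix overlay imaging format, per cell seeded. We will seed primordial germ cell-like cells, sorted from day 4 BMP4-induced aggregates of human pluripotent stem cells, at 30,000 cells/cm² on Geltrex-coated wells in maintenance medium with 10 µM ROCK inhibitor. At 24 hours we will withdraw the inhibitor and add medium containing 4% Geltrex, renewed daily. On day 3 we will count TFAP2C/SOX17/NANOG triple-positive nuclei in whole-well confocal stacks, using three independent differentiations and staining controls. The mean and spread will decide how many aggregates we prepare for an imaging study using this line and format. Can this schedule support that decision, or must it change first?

I need a practical yield, the number of marker-positive cells on day 3 per cell seeded, for planning a study in this same line and format.

My first worry is withdrawing the ROCK inhibitor at 24 hours, just as the overlay goes on. Some cells may die, and I couldn't say which change was responsible. But the imaging study will go through the same transition, so that loss belongs in the number. The same holds for cells that never attach or wash away during feeding. Division could mask death, which would matter for a survival estimate, but I only need the cells present.

Could I be counting the wrong cells? Residual pluripotent cells should lack SOX17, and endoderm should lack the TFAP2C and NANOG combination. Requiring all three in a sorted population, with staining controls, deals with that. Cells that lose their identity rightly drop out.

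Could I miss cells that cluster, drift to the edge or climb into the matrix? Whole-well stacks cover position and depth, and nuclear markers allow neighbours to be separated. Any cells too obscured to count would also be of little use in the imaging study.

Next I consider whether three differentiations are enough. They give only a rough estimate of spread, but they sample the batch variation the study will face, and deciding how many aggregates to prepare doesn't demand a precise variance. Converting yield into aggregates also needs sorted cells per aggregate, which those same sorts will supply.

Each loss I can identify is either part of the yield being measured or covered by the counting method. The schedule can support the decision, and I would run it as planned.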